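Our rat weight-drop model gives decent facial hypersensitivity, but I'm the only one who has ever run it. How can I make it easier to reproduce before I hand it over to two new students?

Have the students watch you run it, filming as you go, then let them follow your written protocol on cadavers while you stay silent. Every question they ask marks a missing step.

Head position and support are the likeliest sources of drift, so replace hand placement with a jig that centers the guide tube on a defined landmark, and ink the tip to confirm where it lands. Fix the drop height with a release pin, check that the tube is plumb, and catch the rebound with a tether. Specify the foam or foil and when to replace it. A slow-motion phone video against a ruler will reveal changes in velocity and double hits.

Keep your current weight and height, and specify strain, sex and a body weight range of about 50 g. Standardize anesthetic concentration, duration and seconds from removal to impact, since these affect righting time. Log apnea, righting time and fractures for every rat, using your old records to set acceptable ranges and exclusions.

Facial testing may be harder to transfer than the injury. Use about three days of habituation, two baselines, a marked photograph of the test site and a fixed time of day. Make example clips of true and doubtful responses, and have the students score them until they agree with you about 90% of the time. Keep testers blind and assign one per cohort. If you are male and they are female, or the reverse, allow for a baseline shift, because experimenter sex can affect rodent pain responses.

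Before you step away, have each student run about six injured and six sham rats, with you also testing them blind. If righting times differ from yours, check anesthesia and positioning. If you detect hypersensitivity and they don't, work on filament technique. If neither of you does, recheck the impact against a few of your own. Compare ink marks even if righting times match, since a misplaced hit may delay righting without sensitizing the face, though how much placement matters in rat weight drop is uncertain. Should one student remain inconsistent, let one do all the injuries and the other all the testing, which also simplifies blinding.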